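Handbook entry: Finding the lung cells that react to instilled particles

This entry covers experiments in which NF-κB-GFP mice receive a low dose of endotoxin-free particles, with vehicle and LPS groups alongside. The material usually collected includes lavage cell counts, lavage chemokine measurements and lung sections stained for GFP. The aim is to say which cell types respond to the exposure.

Let qPCR of purified populations decide. After mild stimuli, GFP staining can be blank throughout an inflamed lung, probably through insufficient sensitivity. Bright LPS sections show only that strong activation is detectable.

1. Find the peak with whole-lung qPCR and lavage measurements, because transcripts fade quickly. Add 3- and 6-hour macrophage samples to catch early activation.
2. Make at least four independent preparations per treatment and time. Count pooled lungs once, since they give one measurement.
3. Lavage, perfuse and digest with dispase. Remove CD45-positive cells and fibroblasts, then stain for pro-surfactant protein C to verify type II purity.
4. Sort lavage macrophages, because neutrophil RNA can mimic their activation.
5. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Actb and Hprt Ct to obtain ΔCt, then the same population's vehicle ΔCt to obtain ΔΔCt. Report both 2^(−ΔCt) and 2^(−ΔΔCt), because abundance alone is not induction.
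6. Score a population as responsive when several targets rise reproducibly, even without GFP, since blank staining excludes no cell type.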